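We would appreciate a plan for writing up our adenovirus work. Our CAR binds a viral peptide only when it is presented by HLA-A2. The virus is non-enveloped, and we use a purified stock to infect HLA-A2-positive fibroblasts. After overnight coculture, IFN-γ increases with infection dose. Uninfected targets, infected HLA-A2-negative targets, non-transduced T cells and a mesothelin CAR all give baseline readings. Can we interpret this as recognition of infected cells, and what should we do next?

Yes, you can. A rising cytokine curve becomes ambiguous when the CAR's antigen is also exposed on virus particles, as envelope glycoproteins are. Free virions may then stimulate the T cells themselves and must be tested without targets. Your CAR needs a peptide held in HLA-A2, a membrane protein, and adenovirus has no envelope to carry it. Virion-only wells and matching by genome count are therefore unnecessary, and you can proceed in the ordinary way.

First, settle the timing. Stain unpermeabilised fibroblasts over the course of infection, using a soluble version of your binder if it is sensitive enough. Choose a day when the complex is displayed and the monolayer is still healthy.

Second, repeat the dose series with T cells from independent donors. Hold cell numbers and collection time constant, keep all your present negative controls, and include anti-CD3/CD28 as the positive control. Plot IFN-γ against dose for each donor. A response that requires infection, HLA-A2 and your CAR supports recognition of infected cells.

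Third, if you want to claim killing, measure lysis directly. With a luciferase reporter virus, divide the activity in the supernatant after six hours of coculture by that from infected wells lacking T cells. Look for a ratio exceeding that of non-transduced cells. A drop in viral load would be insufficient, because cytokines can inhibit replication. If you report such a drop, test cell-free coculture medium on other infected fibroblasts, with and without neutralising antibodies against the cytokines.

Finally, should the response weaken at high doses, check target viability and surface HLA, which adenovirus can reduce. You can test for general T cell suppression by expressing mesothelin on the fibroblasts and running that CAR across the same doses.

Your manuscript can describe the IFN-γ result as dose-dependent, HLA-A2-restricted recognition of infected fibroblasts.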